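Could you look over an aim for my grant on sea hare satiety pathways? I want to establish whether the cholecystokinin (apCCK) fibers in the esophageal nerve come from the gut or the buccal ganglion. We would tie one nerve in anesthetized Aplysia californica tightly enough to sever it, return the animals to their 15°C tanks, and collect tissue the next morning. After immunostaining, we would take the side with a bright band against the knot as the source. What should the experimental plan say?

Change the collection time to three days after surgery, and make loss of staining your readout. Bench experience suggests that you would see no change the next morning and erratic results on day two. Even on day three, expect no detectable band on the gut side.

Leave the opposite nerve intact, image both at identical settings, and compare its mean pixel intensity with that on each side of the knot. In the aim, predict that the ganglion side will dim while the gut side holds steady, indicating that most stained fibers come from the gut.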